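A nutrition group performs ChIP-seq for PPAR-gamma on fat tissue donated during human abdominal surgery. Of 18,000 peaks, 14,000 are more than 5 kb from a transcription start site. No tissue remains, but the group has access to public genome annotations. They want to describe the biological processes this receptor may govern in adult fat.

**1. Why might the closest gene be misleading, and what evidence improves on it?**

Enhancers can regulate targets beyond intervening genes. Pool DNase sites and CAGE enhancers across cell types, and trim away sequence within 5 kb of start sites. Connect them to genes using the union of direct ChIA-PET contacts, CAGE correlations and DNase correlations, allowing multiple targets. Do not widen enhancers to 1 kb, which is much likelier to worsen enrichment results than improve them.

**2. What should happen to distal peaks that have no recorded connection?**

Each goes to the gene with the nearest start site. This is the decision that matters most. A missing connection often reflects a gap in the catalog, so deleting these peaks removes real signal. Links reliably improve on proximity only once the map covers the whole genome.

**3. How should the group finish, and what should it expect?**

It should assign promoter peaks to their nearest genes and use a test that corrects for assigned sequence length, such as Poly-Enrich. With promoters included, expect a modest gain. Any individual target still needs stricter evidence from fat cells.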